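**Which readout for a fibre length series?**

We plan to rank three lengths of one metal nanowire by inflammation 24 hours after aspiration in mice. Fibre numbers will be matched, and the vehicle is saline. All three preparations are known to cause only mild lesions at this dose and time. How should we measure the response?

**Best answer**

The obvious choice, lavage, counts cells in just one compartment, which is risky if treatment changes where they end up. Membrane migration assays undercount in this way when a drug makes cells drop off after crossing. With long mineral fibres, lavage can even reverse a ranking, possibly because badly congested tissue retains cells, so unlavaged sections are needed too.

That concern rests on substantial tissue damage. You have lengths of a single material with known mild lesions, the setting where lavage and histology agree, though the evidence is limited.

Go ahead with lavage. Wash three times with 0.8 mL of cold saline, multiply total cells by the granulocyte fraction, and compare each length with vehicle.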